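A neuroscientist would reasonably assume that a calcium rise is wholly internal if blocking the cell's stores removes it and blocking entry leaves it intact. Yet with only cell bodies imaged, both tests can overlook entry, probably on the branches. Measuring radioactive calcium uptake reveals it. Corroboration is strongest when it comes by a route that cannot share the original omission.

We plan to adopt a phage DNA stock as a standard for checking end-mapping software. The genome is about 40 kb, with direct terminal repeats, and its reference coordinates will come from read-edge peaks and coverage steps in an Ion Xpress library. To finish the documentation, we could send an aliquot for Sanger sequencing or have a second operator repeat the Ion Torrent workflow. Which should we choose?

Changing the operator leaves the route to the answer unchanged, so any systematic omission can survive. Peaks and steps see only what enters the library, much as both blockers are judged only by what the cell body shows. If the extremities are underrepresented, our standard will specify too short a repeat and reward software for agreeing with it. Reading virion DNA directly provides the separate route, as the uptake assay does.

Send the aliquot. For reasons still unknown, an Ion Torrent peak can be sharp, reproducible and matched by coverage, yet lie about 75 bp inside one terminus while the other is accurate.

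1. Mark the coordinates provisional and the repeat length a likely minimum.
2. For each end, order an outward-facing primer within the repeat, 150–250 bp from the peak.
3. Sequence unamplified virion DNA well past the predicted position.
4. Find the untemplated A where the trace falls by about half, and assign the previous base as the end.
5. Recalculate the repeat, and release the standard once both ends are confirmed.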